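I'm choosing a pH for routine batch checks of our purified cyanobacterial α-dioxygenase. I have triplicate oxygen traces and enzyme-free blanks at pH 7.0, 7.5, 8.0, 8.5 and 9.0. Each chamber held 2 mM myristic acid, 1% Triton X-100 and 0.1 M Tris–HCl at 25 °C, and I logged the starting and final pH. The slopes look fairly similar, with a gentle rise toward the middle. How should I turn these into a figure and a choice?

Most people would plot initial rate against pH, scale to the highest mean and choose a point on the flat top. That is the right approach for your data.

Such a curve can mislead when a purified α-dioxygenase is assayed in phosphate, certain sulfonate buffers such as PIPES, or a universal mixture containing them. Inhibition that changes with pH can then pass for the enzyme's own preference. Your only buffer was Tris–HCl, which suits this enzyme family over the range you covered, so go ahead with the traces you have.

1. Fit a straight line to the early, linear part of each trace, leaving out the disturbance from adding enzyme. Apply the same rule for selecting that interval throughout.

2. Express the slopes as positive oxygen consumption rates, and subtract the blank for the corresponding pH to remove drift and background uptake.

3. Convert to specific activity. Multiply the corrected rate in mM per minute by the chamber volume in mL, then divide by the milligrams of enzyme added. The answer is in µmol per minute per mg.

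4. Calculate the mean and standard deviation for each condition. Plot these with the individual values against the pH you logged.

5. For a relative scale, use 100 × rate/highest mean rate. Give the specific activity corresponding to 100% in the caption, together with the buffer, substrate, detergent and temperature.

6. Compare the differences between neighboring means with their scatter. If the middle values cannot be distinguished, describe a broad maximum within the tested range of pH 7–9.

7. Pick the center of that region, probably pH 8 from your description. Small preparation errors will matter least there, and Tris is close to its greatest buffering capacity.

Write those conditions into the batch protocol, and specify that the buffer is adjusted at 25 °C because its pH changes with temperature.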